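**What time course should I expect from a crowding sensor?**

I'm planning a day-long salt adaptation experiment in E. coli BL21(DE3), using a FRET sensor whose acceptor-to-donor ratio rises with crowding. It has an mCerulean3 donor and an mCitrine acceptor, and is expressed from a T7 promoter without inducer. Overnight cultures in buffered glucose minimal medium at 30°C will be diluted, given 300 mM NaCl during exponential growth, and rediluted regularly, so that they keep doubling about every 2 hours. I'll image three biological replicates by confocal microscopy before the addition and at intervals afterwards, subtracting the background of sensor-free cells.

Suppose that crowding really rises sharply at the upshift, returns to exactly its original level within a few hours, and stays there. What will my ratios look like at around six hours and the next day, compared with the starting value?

I first need to ask whether anything besides crowding would differ between the starting cells and the later ones. Maturation is the obvious candidate. Because mCerulean3 matures slowly, growing cells contain some sensors with a working acceptor and a dark donor. If salt changed that fraction, the ratio could move even after crowding recovered.

In steady growth, the mature fraction is the maturation rate divided by the sum of the maturation and growth rates. Taking a rough maturation half-time of one hour and a two-hour doubling, I get about two thirds. That fraction does not depend on the steady expression level, and here there is no induction burst and the doubling time stays about the same. Even slowing to 2.5 hours would only raise it to about 71%. Sensors with dark donors contribute only through weak direct excitation of the acceptor, so I would expect that change to shift the ratio by roughly 1% or less.

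The upshift may briefly interrupt growth and synthesis, allowing maturation to catch up. However, that disturbance fades through both maturation and dilution, with a time constant of roughly an hour on these assumptions. Little should remain at six hours.

I also wonder about old, fully matured sensor carried over from the overnight culture. It could bias a baseline taken immediately after dilution, but several doublings before adding salt largely remove it. Regular redilution then keeps the cells from returning to stationary phase.

I therefore expect a sharp rise at the upshift, followed by a decline as crowding recovers. At around six hours the ratio should be back at approximately its starting value, and it should still be there the next day, within measurement scatter. With steady uninduced expression and maintained growth, I would not expect maturation to produce a meaningful undershoot or lasting drift.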